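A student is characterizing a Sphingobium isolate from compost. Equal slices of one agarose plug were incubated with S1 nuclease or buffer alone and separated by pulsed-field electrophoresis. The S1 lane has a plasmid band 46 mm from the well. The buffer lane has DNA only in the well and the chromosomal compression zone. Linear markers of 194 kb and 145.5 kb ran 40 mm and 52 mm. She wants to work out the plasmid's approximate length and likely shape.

Read the untreated lane first, because it determines how the S1 band can be interpreted. Here it contains no plasmid band, and the usual reading follows from how the molecules move.

1. Consider what migrates without enzyme. Linear plasmids enter the gel and run according to length. Large circles can remain in the well, although some do form bands.

2. Consider what S1 adds. It opens supercoiled circles into full-length linear molecules. The treated lane therefore contains any originally linear plasmids plus the newly opened circles.

3. Ask whether one group could conceal the other. That happens when a plasmid already bands untreated and a retained circle of similar length joins it after S1. Both lanes then show the same band, and two plasmids pass for one. This student has no untreated band for a circle to hide behind, so she needs no extra work to exclude that situation.

4. Infer the shape. A linear plasmid should have appeared in both of these equally loaded lanes. This DNA needed S1 to form a band, as expected of a circle.

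5. Calculate the length. The opened molecule is linear, so linear markers apply. Over a short, well-resolved interval, length changes approximately in proportion to the change in distance. If the larger marker has length L1 at distance d1, and the smaller has length L2 at d2, a band at d has length:

L = L1 − (L1 − L2) × (d − d1) / (d2 − d1).

Substituting gives 194 − 48.5 × 6/12, or about 170 kb. Further digits would overstate the gel's precision.

6. State the result. She can write, "The isolate carries at least one plasmid of approximately 170 kb, with migration consistent with a circular form." The words "at least" are the normal limit of gel evidence, since two circles of nearly equal size would run together after opening. Her question about length and likely shape is answered by the gel she has.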